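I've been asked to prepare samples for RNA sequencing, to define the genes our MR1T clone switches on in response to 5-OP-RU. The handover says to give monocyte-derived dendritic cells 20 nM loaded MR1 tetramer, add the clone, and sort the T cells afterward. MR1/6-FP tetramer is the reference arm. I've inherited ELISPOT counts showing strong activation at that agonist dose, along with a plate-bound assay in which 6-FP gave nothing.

First I must titrate both tetramers with dendritic cells present, from 0.01 pM to 20 nM, checking each 6-FP dose against cocultures given no reagent. Its silence on a plate says only that the clone doesn't respond directly. With dendritic cells, the control curve may turn upward at the top, and an activated reference would hide genes I want. That behavior rests on one clone, so I need my own ELISPOT. I'll sequence at a dose where 5-OP-RU is clearly active but unsaturated and 6-FP adds nothing.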